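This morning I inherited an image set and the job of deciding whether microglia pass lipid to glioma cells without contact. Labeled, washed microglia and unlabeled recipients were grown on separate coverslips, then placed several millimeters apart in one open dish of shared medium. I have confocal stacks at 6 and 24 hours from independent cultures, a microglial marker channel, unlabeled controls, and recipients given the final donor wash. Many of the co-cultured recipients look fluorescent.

My first question is whether the setup could have stopped lipid on its way across. That is a concern when a 0.4 µm membrane separates the cells, since it may hold back large vesicles or droplets and make transfer appear absent. These coverslips shared open medium, with no pores between them. There is no membrane bias to correct, so I can analyze the experiment as it stands.

I will begin with the marker channel and search the recipient coverslips for microglia. A donor that detached and settled there could deliver lipid by touch or be mistaken for a bright recipient. I will set aside any affected coverslips and record why.

Then I will check that acquisition settings match and that the lipid channel is not saturated. I will outline recipients without using that channel, so that I do not select only bright cells.

Next, I will go through the stacks to confirm that fluorescence lies inside the glioma cells. Material resting on their surfaces does not count as uptake.

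For each cell, I will measure mean intensity and subtract the mean of the unlabeled controls from the same time point. I will treat the wash controls identically, since they show how much signal leftover probe could explain.

After that, I will average within each independent culture and compare shared-dish recipients with wash controls at both times. The cultures are my replicates, because cells in a single dish are not independent.

If internal signal consistently exceeds the wash control on donor-free coverslips, I will report that label transfers without contact. If it does not, I will report that transfer was not demonstrated under these conditions. These images cannot identify the carrier, but I do not need its identity to answer the question I was given.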